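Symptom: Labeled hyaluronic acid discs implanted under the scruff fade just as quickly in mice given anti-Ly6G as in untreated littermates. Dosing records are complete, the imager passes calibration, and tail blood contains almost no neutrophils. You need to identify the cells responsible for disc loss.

The usual first move is to drop neutrophils and deplete macrophages. However, a trickle of surviving neutrophils may oxidize discs at full speed, so record their role as unresolved. Compare disc half-life in gp91phox-deficient mice, which lack the oxidative burst, with controls of matching sex and background. Separately, irradiate mice, transplant stem cells, and count disc neutrophils before and as fading begins. Persistence in mutants, plus breakdown upon neutrophil return, supports a key neutrophil role. Neither test excludes macrophages, because both affect several cell types.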